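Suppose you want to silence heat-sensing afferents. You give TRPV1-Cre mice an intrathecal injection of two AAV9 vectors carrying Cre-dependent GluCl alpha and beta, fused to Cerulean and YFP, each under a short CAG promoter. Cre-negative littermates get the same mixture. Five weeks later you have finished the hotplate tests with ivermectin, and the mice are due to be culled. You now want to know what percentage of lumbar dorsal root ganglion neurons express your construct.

Most of you would reach for anti-GFP. But these tags are fused to a membrane channel, and each neuron may hold too little to score, even with antibodies. Your count would shift with the threshold and probably run low.

So count by mRNA. Run amplified in situ hybridisation, such as RNAscope, on fixed cryosections, using an eGFP probe checked against both tags, and add a neuronal costain. Treat and image matching sections identically with a negative-control probe. Measure intensity per neuron in those controls, and set your cutoff at their mean plus two standard deviations. Score about 300 or more neurons per mouse, and divide those above the cutoff by the total.

Now do the same for the injected littermates. They reveal expression without Cre, which uninjected mice cannot do.

Your answer is the fraction containing mRNA for either subunit, so it does not prove working channels. I should add that the evidence against antibodies is only qualitative. You can test yours by looking for clearly separable cells and agreement with hybridisation on neighbouring sections.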